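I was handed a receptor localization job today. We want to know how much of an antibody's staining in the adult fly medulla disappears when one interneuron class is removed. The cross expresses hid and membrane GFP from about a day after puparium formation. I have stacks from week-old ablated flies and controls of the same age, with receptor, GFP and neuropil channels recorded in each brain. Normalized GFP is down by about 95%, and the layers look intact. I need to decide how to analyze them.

Does it matter when these cells disappeared? It would if I were asking how another neuron grew without them in the pupa. Removal by Hid can stretch over days, with something like half the membrane left two days in, and a clean adult brain would conceal that. For such a question I would have to compare drivers by the loss they achieve during growth.

Here I only need the cells to be missing from the tissue that was stained. The receptor and GFP channels come from the same adult brains, so my evidence of removal applies to exactly the right moment. GFP would also reveal labeled membrane debris, and there is little signal left. Pupal dissections would add nothing to this decision, and the existing cross will do.

I will outline the same medulla layers at the same depth in every stack, divide mean receptor signal by mean counterstain, and average those ratios within each group. One minus the ablated average over the control average gives the fraction of staining lost. I will report it with the variation between brains and the adult GFP loss.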